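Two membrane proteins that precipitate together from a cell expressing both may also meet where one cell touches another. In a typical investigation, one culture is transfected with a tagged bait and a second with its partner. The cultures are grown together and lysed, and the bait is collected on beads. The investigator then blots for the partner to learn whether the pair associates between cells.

The bait may need the partner in its own membrane before it can capture a neighbour's copy, so this design can give a false negative on every repeat. Also mix cells expressing both bait and partner with cells expressing a differently tagged partner. Precipitate the bait and blot for the neighbour's tag, which alone reports association between cells. That signal, divided by recovered bait, must exceed controls using empty-vector neighbours or pooled separate lysates, and a bait-free mix must be clean. How often this requirement occurs is unknown, so run both arrangements together.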